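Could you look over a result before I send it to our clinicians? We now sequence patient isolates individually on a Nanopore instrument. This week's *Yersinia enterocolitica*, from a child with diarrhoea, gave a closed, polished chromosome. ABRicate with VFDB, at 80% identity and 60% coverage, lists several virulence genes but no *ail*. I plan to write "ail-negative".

Please write "undetermined" for now. Closing the chromosome cannot help if the database reference matches poorly, which is the suspected weakness here. Those settings can miss all *ail* carriers in *Y. enterocolitica*, even though other genes and the *Y. pseudotuberculosis* version are found.

First, put a confirmed *ail*-positive *Y. enterocolitica* genome through your unchanged pipeline. A miss there makes your patient's negative uninformative. Second, annotate both genomes with Bakta and align the candidates to a same-species *ail* reference. Report absence only if this recovers the control's gene and finds none in your isolate.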